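You might think that a factor missing from the hits of a five-day stem cell screen does nothing. It may be among the strongest. Potent factors start differentiation within a day, after which their cells divide less and die more, until too few remain in the pool to score.

Now take a gene switched on while protein synthesis is blocked. At two hours its RNA looks normal, so you decide that it needs no new protein. Yet at one hour it was lagging, and it caught up, probably helped by stress signals and missing repressors. Both experiments kept running until the early difference was obscured.

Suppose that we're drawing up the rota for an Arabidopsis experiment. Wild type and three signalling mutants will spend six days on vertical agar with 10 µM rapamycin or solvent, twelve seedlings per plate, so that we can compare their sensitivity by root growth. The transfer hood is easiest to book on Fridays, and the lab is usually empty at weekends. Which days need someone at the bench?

A Friday start leaves three unwatched days directly after the trigger. Monday's reading becomes our late harvest, and the root, like that RNA, may already look normal in its progress. The analogies can't tell us how soon. We have to know that wild-type inhibition at this dose can disappear within one or two days, possibly through precipitation. Even Monday's measurement would dilute it, and a six-day total could make different mutants look alike.

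So transfer on Monday, and assign someone to mark the tips then and every 24 hours through Sunday. For each line, divide each day's treated growth by its own solvent control's growth that day. Compare the lines in one shared window before those ratios head back towards 1, which probably makes Tuesday and Wednesday the visits you can least afford to miss.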